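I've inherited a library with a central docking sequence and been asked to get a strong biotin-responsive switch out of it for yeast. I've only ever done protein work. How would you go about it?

I'd run Capture-SELEX, with a column selection alongside, then screen the enriched pools in yeast. The docking sequence pairs with an immobilised oligo, and you collect RNAs that let go when they bind ligand, which favours switching.

The catch is that the oligo is normally held by biotin on streptavidin. Free biotin would bind those beads and could release RNA nonspecifically, so couple an amino-modified oligo covalently to NHS-activated or carboxyl beads instead.

Check uptake first, too. Yeast needs biotin and represses its transporter, Vht1, when biotin is plentiful, so internal levels may stay low. Use defined medium with about 8 nM biotin as your baseline, and consider expressing VHT1 constitutively.

- Sequence the library to confirm its design, and check for a T7 promoter. Transcribe and gel-purify about 1 nmol of RNA per selection, using RNase-free reagents throughout.
- Heat to 65 to 70 °C, cool, and capture in 40 mM HEPES pH 7.4, 125 mM KCl and 5 mM magnesium, lowering magnesium to 1 to 2 mM later.
- Wash thoroughly, do a buffer-only mock elution, then elute for the same five to ten minutes with pH-matched 1 mM biotin.
- Reverse transcribe, amplify with minimal PCR cycles and repeat, saving some of every round. Expect 8 to 12 rounds, dropping biotin tenfold once release clearly exceeds the mock.
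- Clone enriched pools by gap repair into the 5′ UTR of GFP, with mCherry as a reference. Avoid upstream AUGs, which suppress translation.
- Sort for bright cells without biotin supplement, then dim cells with it, and retest a few hundred clones.

Capture loses RNAs that fold up their docking sequence, which can include the strongest switch. For the column, preclear on blank resin, bind to biotin agarose, wash with twelve column volumes and elute with 500 µM biotin, for about ten rounds. Screen several hundred late-round clones separately for outliers, even if most are inactive. The payoff is uncertain, so skip this if screening capacity is small.

Expect first hits around twofold. A strong switch usually needs closing stem tuning, partial randomisation and rescreening, much like affinity maturation, or two copies in tandem at some cost to brightness.

If nothing enriches, try the published biotin-binding RNA pseudoknot with randomised flanking stems. If the ligand is negotiable, the established tetracycline and neomycin switches will save you months, and either makes a good positive control.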